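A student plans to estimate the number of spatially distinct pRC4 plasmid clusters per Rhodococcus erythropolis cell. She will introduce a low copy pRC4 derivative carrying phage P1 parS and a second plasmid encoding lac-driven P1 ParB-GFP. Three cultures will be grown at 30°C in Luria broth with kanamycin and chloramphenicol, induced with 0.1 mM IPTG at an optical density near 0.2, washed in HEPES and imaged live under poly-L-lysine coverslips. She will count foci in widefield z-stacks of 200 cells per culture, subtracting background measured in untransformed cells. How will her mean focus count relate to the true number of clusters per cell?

I'll follow the signal from plasmid to counted spot. Each plasmid carries parS, which gathers many ParB-GFP molecules, and kanamycin and chloramphenicol keep both plasmids in the population. Unbound protein stays behind as a diffuse glow. A quick wash and prompt live imaging should preserve the complexes, and the z-stack should capture foci throughout such thin cells.

Could the fusion end up somewhere else? It could aggregate into false spots, which untransformed cells would not reveal. To shift the mean appreciably, aggregates would have to occur in a sizeable fraction of cells. With modest induction of a well-established label, I think that is unlikely, and a strain with ParB-GFP but no parS would check it easily. ParB can also hold plasmids together, particularly when abundant, so I would confirm that counts stay stable with less induction.

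At the microscope, anything closer than roughly 250 nm laterally merges, and axial resolution is poorer. That would seriously undermine a plasmid copy count, but she is counting spatially distinct clusters, so several plasmids in one spot correctly count as one. Only closely neighbouring or very dim clusters get lost, and a few clusters in a cell a few micrometres long should usually be separable.

I expect her mean focus count to be a reasonable estimate of the true number of clusters per cell, probably slightly low because of occasional merging or missed spots. She should report it as resolvable clusters per cell, without equating it to copy number.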